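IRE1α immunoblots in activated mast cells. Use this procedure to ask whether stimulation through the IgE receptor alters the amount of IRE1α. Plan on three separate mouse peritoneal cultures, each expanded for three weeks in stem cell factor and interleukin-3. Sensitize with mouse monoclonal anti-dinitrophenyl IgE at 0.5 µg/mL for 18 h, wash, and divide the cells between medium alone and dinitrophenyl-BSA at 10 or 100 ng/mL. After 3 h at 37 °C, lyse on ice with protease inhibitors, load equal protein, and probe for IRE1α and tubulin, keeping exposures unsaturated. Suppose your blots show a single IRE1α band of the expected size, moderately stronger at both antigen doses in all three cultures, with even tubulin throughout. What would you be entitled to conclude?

Equal-protein loading assumes that bulk protein per cell stays about constant. Peritoneal mast cells hold much of theirs in granules, so degranulation could enrich every retained protein in the stimulated lanes. That enrichment would raise tubulin as much as IRE1α, however, and tubulin is even at unsaturated exposures, so it does not explain the increase.

Routine lysis also assumes a modest protease burden, whereas these granules are rich in chymase and tryptase. Resting cells, which retain more enzyme, could lose more IRE1α after lysis. This would require appreciable, selective digestion despite ice and inhibitors, leaving no detectable fragments and sparing tubulin. It is possible, but a clean full-length band in every culture makes it the less likely reading. Lysing one set directly in hot SDS would be a simple confirmation.

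A further possibility is that the reagents act independently of receptor cross-linking. All samples received the same IgE, so sensitization alone cannot account for the difference. A contaminant such as endotoxin would have to act at the traces delivered by just 10 ng/mL of antigen, a dose at which IgE-mediated activation is well established and far more plausible.

The supported conclusion is that antigen stimulation through the IgE receptor moderately increases IRE1α protein relative to tubulin at 3 h in these cultured mouse peritoneal mast cells, at both 10 and 100 ng/mL. The blots do not distinguish increased synthesis from slower turnover, and they do not establish that IRE1α is enzymatically activated.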